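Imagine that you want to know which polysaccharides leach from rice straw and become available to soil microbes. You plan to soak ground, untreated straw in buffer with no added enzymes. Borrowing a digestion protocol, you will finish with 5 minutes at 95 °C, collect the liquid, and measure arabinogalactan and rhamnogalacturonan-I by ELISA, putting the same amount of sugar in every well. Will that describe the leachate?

Look at the step you borrowed. With raw corn stover or switchgrass in buffer, that brief heating substantially depresses both soluble signals. If the glycans are tethered to proteins that heat precipitates, you would be throwing them out with the pellet. We should allow for rice behaving likewise, and a plate of heated samples alone cannot tell us.

So split duplicate soaks, heat half, chill half, clarify, and compare both antibody signals at equal sugar. That shows whether rice is sensitive. To describe the leachate itself, skip the heating, spin cold and freeze the liquid.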